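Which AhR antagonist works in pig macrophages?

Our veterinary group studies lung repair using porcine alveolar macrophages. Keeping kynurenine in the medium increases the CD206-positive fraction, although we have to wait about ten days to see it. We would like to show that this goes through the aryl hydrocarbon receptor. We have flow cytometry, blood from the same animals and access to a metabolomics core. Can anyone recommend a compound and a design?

First find out whether kynurenine is the molecule your cells respond to. Macrophages can convert it to quinolinate using kynurenine 3-monooxygenase (KMO), kynureninase and 3-hydroxyanthranilate dioxygenase. With a ten-day delay, quinolinate is the leading suspect, and no AhR antagonist can tell you whether conversion is required. Step 3 below can.

1. Run vehicle alongside equal, tissue-relevant concentrations of kynurenine and quinolinate, with 20 µM as a possible starting point. Include NAD+ to check a later product. Sample around days three, six and ten. A true mediator should act before its precursor does.

2. Have the core measure quinolinate in pellets and medium, preferably after feeding isotope-labeled kynurenine. Adjust your endpoints to when the product appears. If other lung cells are present, culture each type separately and transfer conditioned medium, because cells can divide a pathway between them.

3. Repeat vehicle, kynurenine and quinolinate with and without the KMO inhibitor UPF648. Verify that it cuts quinolinate production in pig cells. If conversion is responsible, kynurenine will fail and added quinolinate will bypass the block. Keep that bypass arm, since it shows that inhibited cells are still able to respond.

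4. Use your blood samples for a CD8 T-cell proliferation assay, as CD206 alone does not establish function. Try about five T cells per macrophage and settle on a ratio where controls hardly suppress.

5. Then examine signaling. The working model is that released quinolinate activates NMDA receptors, Foxo1 is phosphorylated and lost, and derepressed PPARγ raises CD206. An NMDA receptor agonist should mimic quinolinate and add little on top of it. An antagonist or knockdown should abolish its effect.

This model comes mostly from small mouse experiments, with mainly pharmacological support for the receptor, so treat it as proposed in pigs. AhR may still contribute. If your cells produce no quinolinate, or respond despite a confirmed block, pursue direct signaling or another metabolic branch.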